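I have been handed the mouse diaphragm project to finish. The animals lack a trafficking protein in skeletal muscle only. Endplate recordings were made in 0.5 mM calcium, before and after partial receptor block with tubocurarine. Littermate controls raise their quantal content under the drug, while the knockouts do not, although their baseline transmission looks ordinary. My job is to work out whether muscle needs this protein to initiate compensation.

First I need to repeat this at physiological calcium, around 1.5 mM, with magnesium unchanged. In fly larvae, compensation can be absent in low calcium and present in high, even after a muscle-only manipulation with a normal baseline. More recordings at 0.5 mM could not distinguish a signal never sent from one the terminal cannot act on.

I'll prevent contraction and voltage-clamp both genotypes, with and without blocker, since large potentials sum nonlinearly. Quantal content is mean evoked current over mean miniature current, and should double if miniatures halve and compensation is complete. I'll compare baselines again too.

If compensation returns, I'll try 0.7 and 1.0 mM. I'll also apply the blocker in low calcium, raise calcium and record at once. Full compensation would favor intact induction, though very fast induction after the switch could mimic that, so I should time its onset in controls.

Failure everywhere, with controls compensating, would show a requirement over that range without identifying the stage. The fly precedent covers just one pathway, so only my recordings can tell me whether it applies to mice.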